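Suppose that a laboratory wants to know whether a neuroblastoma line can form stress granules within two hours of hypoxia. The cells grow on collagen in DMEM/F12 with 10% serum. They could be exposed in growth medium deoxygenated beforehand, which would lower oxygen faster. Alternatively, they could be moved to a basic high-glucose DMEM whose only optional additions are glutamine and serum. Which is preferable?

The first option sharpens the stimulus but retains every dissolved nutrient. When something in the surroundings inhibits a response, delivering the stimulus more efficiently may still produce nothing.

Here, degassing leaves behind about 0.5 mM sodium pyruvate. This additive can suppress hypoxic granules in glioblastoma cells, for reasons that may involve its antioxidant activity. Should neuroblastoma share that sensitivity, the laboratory would obtain a convincing but misleading negative.

The second option is the better start. Confirm from the label that the DMEM is pyruvate-free, rinse the cells into it an hour ahead, hold them below 1% oxygen for two hours, and fix without delay. Because the effect is only suspected in this line, the pilot should also include growth medium and the basic DMEM plus 1 mM pyruvate, with normoxic controls for all three.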